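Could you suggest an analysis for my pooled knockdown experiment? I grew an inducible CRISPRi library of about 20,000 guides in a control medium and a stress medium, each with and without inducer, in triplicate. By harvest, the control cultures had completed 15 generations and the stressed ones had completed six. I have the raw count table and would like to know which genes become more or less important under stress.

Start by plotting control against stress log2 fold changes. A straight trend of slope 2.5 would justify dividing by generations. If it bends, perhaps because depleted guides level off, division can make equally costly knockdowns look stress-specific, and all your replicates will agree on the error. In that case, I would proceed this way.

Work in counts per million, discard sparse guides, and average each medium's uninduced samples to get b. Turn every induced abundance x into strain doublings, n = m + log2((x + 0.5)/b), where m is 15 or 6. Put all six induced columns into one matrix and run limma's normalizeBetweenArrays(N, method="cyclicloess"). From its output, n*, compute b × 2^(n* − m), rescale to the original depths and round.

Combine these with the untouched uninduced counts and test the interaction in DESeq2 using ~ condition * exposure. Code exposure as induced/uninduced if the corrected slope is near one, or as generations of induction if it is 2.5.

This correction hasn't been benchmarked and can erase a real library-wide stress effect, so measure growth rates for your best candidates individually.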